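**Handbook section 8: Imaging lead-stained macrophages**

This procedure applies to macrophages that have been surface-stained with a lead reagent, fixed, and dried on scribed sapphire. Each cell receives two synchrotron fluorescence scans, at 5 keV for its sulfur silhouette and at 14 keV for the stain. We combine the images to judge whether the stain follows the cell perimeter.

1. Photograph the targets and focus on spares, so that the targets start undamaged.
2. **Scan all targets at 14 keV first.** Even fixed, dried cells can contract at 5 keV, making surface stain mapped afterwards look internal. Aligning the scribe marks cannot reverse contraction.
3. **Scan at 5 keV last**, as briefly as clarity allows, to limit distortion. Lead overlaps the sulfur peak, so use phosphorus if you cannot correct for it.
4. Rephotograph and compare sizes, because labs disagree about this effect and your samples need their own check.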